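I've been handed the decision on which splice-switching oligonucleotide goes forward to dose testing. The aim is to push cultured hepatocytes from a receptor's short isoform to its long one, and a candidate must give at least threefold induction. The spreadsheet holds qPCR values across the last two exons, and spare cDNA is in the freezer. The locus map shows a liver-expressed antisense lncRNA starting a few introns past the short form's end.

My cutoff depends on a true baseline. That lncRNA's promoter might also make a sense RNA, splicing an unannotated exon onto the receptor's last exons. This would pad the untreated signal and could make me reject a good candidate. I only know of this from mouse cardiac Trdn, so I'll check here by 5′ RACE.

Before choosing, I'll rerun the cDNA with the forward primer in a host exon upstream of that promoter and the reverse in one downstream. I'll apply the threefold rule to that spliced product, normalized to reference genes.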